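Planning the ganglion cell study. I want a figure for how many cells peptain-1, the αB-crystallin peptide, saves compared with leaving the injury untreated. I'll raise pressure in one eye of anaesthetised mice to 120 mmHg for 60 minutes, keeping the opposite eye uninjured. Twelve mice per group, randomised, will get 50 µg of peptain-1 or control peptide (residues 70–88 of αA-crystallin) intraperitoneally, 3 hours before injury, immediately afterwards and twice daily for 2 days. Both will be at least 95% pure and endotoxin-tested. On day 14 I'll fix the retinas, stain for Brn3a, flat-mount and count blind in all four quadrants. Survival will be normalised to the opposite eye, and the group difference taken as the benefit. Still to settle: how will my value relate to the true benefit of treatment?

Your subtraction gives the benefit over no treatment only if the control peptide does nothing, so I'd look closely at its sequence. Residues 70–88 of αA-crystallin, KFVIFLDVKHFSPEDLTVK, are the peptide known as mini-αA-crystallin. It is the αA counterpart of peptain-1, shares its LDVKHFSPE core, and is itself an established chaperone with anti-apoptotic activity. Purity and endotoxin testing won't help, because the activity belongs to the intended molecule.

To matter, it only needs to provide an appreciable fraction of peptain-1's protection. With similar size, related activity and the same dose and schedule, that is likely, and it could protect about equally well. As a purely illustrative example, if survival were 40% untreated, 70% with peptain-1 and 65% with the αA peptide, you would report a 5-point benefit when the true figure was 30.

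The opposite eye can't recover the missing baseline, since it tells you how many cells there were without injury, not how many would survive untreated. It also receives the systemic peptide, but neither peptide should appreciably change ganglion cell numbers in a healthy retina, so it remains a reasonable denominator.

Your value will therefore most likely underestimate the true benefit, possibly coming out near zero even if peptain-1 works well. It could even be negative if the αA peptide is more effective. As planned, you are comparing two probably active treatments, and you can't correct for that afterwards. Add a randomised vehicle group with the same injury and injection schedule, and take peptain-1 minus vehicle as your figure. If you also want to show sequence specificity, use a scrambled peptide confirmed to lack chaperone activity, keeping αA 70–88 only as an active comparator.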